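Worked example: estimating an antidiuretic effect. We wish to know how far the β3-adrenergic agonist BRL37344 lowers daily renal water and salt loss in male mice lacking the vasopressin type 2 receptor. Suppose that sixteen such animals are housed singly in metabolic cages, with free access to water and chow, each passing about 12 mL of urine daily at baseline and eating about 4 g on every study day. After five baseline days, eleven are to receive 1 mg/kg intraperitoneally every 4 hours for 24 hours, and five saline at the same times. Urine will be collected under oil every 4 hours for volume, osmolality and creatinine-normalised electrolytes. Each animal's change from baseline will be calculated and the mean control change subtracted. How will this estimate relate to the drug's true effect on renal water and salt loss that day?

The first thing I would check is whether the drug could reduce urine output simply by reducing feeding. Beta-3 agonists can suppress appetite, and in mice that cannot concentrate their urine, volume follows solute load closely. Eating a quarter less could cut water and salt excretion by a broadly similar fraction and pass for increased reabsorption. Your animals, however, eat about 4 g on every study day, including the dosing day, so that fall in intake is absent. A shift in meal timing could move excretion between 4-hour collections, but would largely even out in the daily total.

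Beta-3 agonists also relax the bladder, so some urine could be made but not voided. Only the extra urine still held at the final collection would bias the daily figure. That is probably a few tenths of a millilitre, as a rough estimate, against 12 mL a day. It could distort an early interval, but would account for only a few percent of daily output.

Finally, electrolyte-to-creatinine ratios would mislead if creatinine excretion changed appreciably. A brief change in filtration has limited effect over a whole day, because plasma creatinine adjusts and excretion returns towards production. You also have timed volumes, so multiplying concentration by volume gives absolute salt loss without relying on that denominator.

Your estimate should therefore approximate the drug's true effect on renal water and salt loss that day, with no substantial systematic bias expected. Each mouse's baseline removes stable individual differences, the saline group accounts for handling and injected fluid, and the oil limits evaporation. Sum the six collections and report the control-adjusted changes in mL and mmol per day. If treated mice drink less as they lose less water, that is an expected consequence of the antidiuresis and needs no correction.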